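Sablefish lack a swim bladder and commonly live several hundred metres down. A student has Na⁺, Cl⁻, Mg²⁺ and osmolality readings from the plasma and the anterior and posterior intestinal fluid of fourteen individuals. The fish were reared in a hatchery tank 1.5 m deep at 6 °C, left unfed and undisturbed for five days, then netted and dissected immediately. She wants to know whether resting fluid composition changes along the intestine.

Start with what enters the sample tube. If a fraction f is seawater introduced during capture, then for any ion:

measured = (1 − f) × resting + f × seawater.

Rearranging gives the error:

measured − resting = f × (seawater − resting).

Seawater is richer in NaCl and poorer in Mg²⁺ than intestinal fluid, so the error is positive for Na⁺ and Cl⁻ and negative for Mg²⁺. Reeling a fish up hundreds of metres probably makes f appreciable in the anterior intestine, imitating an absorption gradient. Such fish need to recover at habitat temperature before sampling.

These sablefish, however, were netted from a tank 1.5 m deep. Nothing dragged them through the water column, so f is effectively zero and the equation reduces to measured = resting. Whatever they drank normally is part of their physiology.

Immediate dissection is therefore right. For each variable, calculate d = anterior − posterior within each fish. Report the mean difference with its 95% confidence interval, mean(d) ± 2.16 × SD(d)/√14, and interpret it as the resting gradient under these rearing conditions.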